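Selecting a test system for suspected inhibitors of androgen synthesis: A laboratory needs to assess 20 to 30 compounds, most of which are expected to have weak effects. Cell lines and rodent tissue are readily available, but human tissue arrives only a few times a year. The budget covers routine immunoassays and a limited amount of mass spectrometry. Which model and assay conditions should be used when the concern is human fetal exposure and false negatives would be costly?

Screen in human H295R cells, and reserve human fetal testis explants for confirming the most important positives and doubtful negatives. H295R cells provide the human enzymes and enough replication to detect weak effects, but they are adrenal tumour cells and do not model LH/hCG signalling, so a negative cannot clear a compound.

Follow OECD TG 456, using 48-hour exposures, seven concentrations up to 100 µM or the solubility limit, triplicate wells and three independent runs. Keep DMSO at 0.1%, require at least 80% viability, and include 1 µM prochloraz plus a low dose that shows you can detect a 20% fall. Test both basal and 10 µM forskolin-stimulated conditions, since stimulation widens the assay window but can change sensitivity to weak inhibitors. Use low-steroid serum and cell-free blanks, because background testosterone hides inhibition.

Measure testosterone and androstenedione by immunoassay and freeze spare medium. Spend the mass spectrometry on vehicle and the highest non-toxic concentration of each compound, including apparent negatives. Precursor shifts can reveal a block before testosterone falls.

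For human confirmation, culture roughly 1 mm³ pieces from about 8 to 12 gestational weeks on inserts for 72 hours, collecting medium daily. Normalise each well to its own pretreatment output and to same-donor controls, aiming for at least three donors. Leave hCG and LH out of the base medium, since stimulation can mask partial inhibition and the tissue generally makes enough testosterone without them. Give 1 IU/mL hCG to a separate arm to confirm that the tissue responds. Masking and basal output vary between labs, so first compare vehicle and 1 µM ketoconazole with and without hCG. If your controls need hCG support, use it only at a dose that preserves suppression. Your supply will probably cover only a handful of compounds a year, so prioritise by potency relative to human exposure.

Rat fetal testis explants, taken around embryonic day 14.5 and cultured without gonadotropins, are a useful second screen for negatives while you wait. They should not overrule human results, because species differ, notably for phthalates. Test known active metabolites too, as these cultures have limited drug metabolism, and report compounds that were negative only in the screens as unconfirmed for the human fetus.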